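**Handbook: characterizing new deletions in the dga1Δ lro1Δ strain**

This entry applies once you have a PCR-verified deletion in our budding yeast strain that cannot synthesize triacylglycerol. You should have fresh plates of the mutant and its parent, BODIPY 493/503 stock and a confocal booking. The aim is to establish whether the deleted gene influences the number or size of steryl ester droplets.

1. Preculture the parent, mutant and a matched ldb16Δ control overnight in biological triplicate. The control shows whether a seipin complex defect is detectable.
2. Seed inositol-free synthetic medium containing 2% glucose at OD600 0.1, so that all cultures start alike.
3. **Incubate for 24 hours at 37°C and 200 rpm.** This step matters most. The usual 30°C leaves droplets scarce and small, masking real defects. Warmth builds up steryl esters and makes seipin phenotypes pronounced within a day.
4. Keep duplicates at 30°C to verify the response to warming.
5. Confirm survival and stationary phase, because heat sensitivity confounds the comparison.
6. Label with 1 µg/mL BODIPY 493/503 and image entire cells so that no droplets are missed.
7. Score at least 100 cells, including empty ones, and roughly 1,500 diameters per genotype. Compare histograms, as averages hide opposing extremes.
8. Accept a negative only when the warmed parent gains droplets and ldb16Δ is clearly disturbed. The benefit is established for seipin complex mutants, so examine your gene at both temperatures.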